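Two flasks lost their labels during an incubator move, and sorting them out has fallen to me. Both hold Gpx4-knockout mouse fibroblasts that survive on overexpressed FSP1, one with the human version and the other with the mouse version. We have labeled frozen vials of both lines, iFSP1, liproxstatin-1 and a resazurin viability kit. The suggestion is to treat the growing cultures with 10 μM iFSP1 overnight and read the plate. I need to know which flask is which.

The usual approach is to give one generous dose of iFSP1 and call the resistant sample mouse. Its flaw appears with purified enzymes. In an NADH/resazurin reaction, mouse FSP1 has an IC50 near 13 μM against 0.33 μM for human, so 30 μM substantially inhibits both. For tubes of protein, I would run both curves and test near their geometric mean, about 2 μM.

My samples are living cells, though, and the resazurin here only reports viability. Cells are where the compound's species specificity holds, and 10 μM is not expected to sensitize cells relying on mouse FSP1. I can use the suggested test as it stands.

1. I'll thaw both labeled lines as controls and let them recover.
2. I'll seed the two unknowns and both controls at the same subconfluent density, because crowding can protect against ferroptosis. Any protective supplement in the maintenance medium must be washed out.
3. Once they attach, I'll give triplicate wells solvent alone, 10 μM iFSP1, or iFSP1 plus 0.5 μM liproxstatin-1, keeping DMSO equal throughout. Medium-only wells will be my blanks.
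4. After about 24 hours, I'll inspect the cells, add the viability reagent and read the plate within its linear range.
5. I'll calculate viability as (treated − blank)/(solvent − blank) for each line.
6. The culture that dies with iFSP1 and is rescued by liproxstatin-1 carries human FSP1. The one that stays healthy carries mouse FSP1. Each should match its labeled control, and the rescue confirms that the death is ferroptosis.

If the controls misbehave, I'll check the compound stock and seeding density and repeat. If the controls work but the unknowns look alike or intermediate, I'll sequence the inserts. Otherwise I'll relabel the flasks and record the result.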